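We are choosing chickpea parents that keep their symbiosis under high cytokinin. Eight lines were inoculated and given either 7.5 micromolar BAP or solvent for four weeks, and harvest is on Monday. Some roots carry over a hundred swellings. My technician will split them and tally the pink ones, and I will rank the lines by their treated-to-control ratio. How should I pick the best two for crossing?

Base the ranking on infected cells in stained sections, and include pink swellings in that examination. BAP can make chickpea produce pseudonodules that lack rhizobia yet turn pink with age and have peripheral vasculature. Your tally could select the best pseudonodule producers.

Count all swellings on each plant and draw a random sample regardless of colour. Cut central 100 micrometre vibratome sections in 3% agarose, then apply 0.05% toluidine blue, pH 4.4. Infection means large central cells filled with dark purple. Only smaller, clear cells across several sections means no infection, however dark the walls. Log decayed specimens as unscorable.

Calibrate staining on inoculated solvent plants and uninoculated BAP plants, and keep uninoculated solvent plants to reveal contamination. Sow missing references now and fix Monday's harvest. The pink response is thinly documented, so check each line.

For each plant, calculate infected nodules = total swellings × infected fraction of its sample. Never share fractions between lines or treatments. Rank lines by the ratio of treated to control means, with confidence intervals, and retest close contenders before crossing.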